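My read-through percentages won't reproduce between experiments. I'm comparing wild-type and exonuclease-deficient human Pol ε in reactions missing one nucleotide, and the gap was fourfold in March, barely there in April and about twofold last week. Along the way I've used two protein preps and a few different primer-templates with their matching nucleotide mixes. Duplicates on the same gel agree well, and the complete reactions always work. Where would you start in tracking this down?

I'd start with the primer-templates and their nucleotide mixes. Tabulate every run by substrate, omitted nucleotide, mix and protein prep, listing the two enzymes' percentages separately. Rising wild-type read-through suggests a leaky stall, whereas falling mutant read-through suggests lower activity or a harder stall.

These are the causes I'd consider, in order:

1. The substrates may really give different answers. Each presents a different mismatch and sequence context, and repeats can allow slippage that escapes proofreading. Without dGTP, wild-type Pol ε can pass a template C about as readily as the mutant, mainly by inserting A. That may not hold in every setup, so check whether your small gaps came from minus-dGTP runs. If the gap follows the substrate, standardise on your best one, probably with a single A, G or T at the stall.
2. Some mixes may supply a usable nucleotide. Just 0.01% contamination of a 100 µM nucleotide gives 10 nM, often comparable to the DNA. Ageing dCTP also yields dUTP, which replaces dTTP, and dATP yields dITP, which can replace dGTP. Use fresh, high-purity stocks in single-use aliquots.
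3. The preps may differ in active concentration. Complete reactions can saturate and hide this, so match enzymes by initial extension rate.
4. Your endpoint may be too late. Once the mutant plateaus, wild type catches up, so keep DNA in large excess and choose a time when both are still accumulating product.

The quickest test is to run both preps of the enzyme pair on the March and April substrates on one day, using fresh mixes and sampling at 2, 5 and 15 minutes. Keep DNA, magnesium and dNTP concentrations identical, and include the old mixes with one prep if you still have them. You'll see whether the gap follows substrate, mix, protein or time.

Before that, requantify the old unsaturated scans with one background method, dividing signal beyond the stall by signal at and beyond it. A wild-type value drifting from 2% to 4% halves your ratio, so some variation may just be background subtraction.

If the gap stays small, titrate the three dNTPs from 10 to 200 µM. Expect the clearest gap near the top, since low concentrations can stall both enzymes alike. Then carry one reference substrate and enzyme pair on every gel to catch future drift.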